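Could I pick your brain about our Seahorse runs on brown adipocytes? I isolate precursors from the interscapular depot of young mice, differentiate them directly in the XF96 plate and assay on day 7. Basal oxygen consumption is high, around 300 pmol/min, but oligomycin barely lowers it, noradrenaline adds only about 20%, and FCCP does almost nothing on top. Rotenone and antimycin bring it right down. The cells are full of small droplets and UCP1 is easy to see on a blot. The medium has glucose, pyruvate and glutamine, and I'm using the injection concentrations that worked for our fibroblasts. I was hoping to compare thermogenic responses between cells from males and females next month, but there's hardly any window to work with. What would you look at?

My best bet is that your cells are already uncoupled at baseline, because free fatty acids are activating UCP1 and your medium has no albumin to bind them. That would explain the weak responses to all three compounds. Add 2% fatty-acid-free BSA and readjust the pH to 7.4. You should see basal respiration fall and the oligomycin and noradrenaline responses grow.

Next, retitrate the drugs, because both lipid droplets and BSA soak them up, especially FCCP. Try oligomycin at 2 to 5 µM and FCCP from 1 to about 10 µM. Use freshly prepared noradrenaline at 1 µM, or isoproterenol at 0.5 to 1 µM. Inject oligomycin first, then agonist, FCCP and rotenone with antimycin, so that the adrenergic rise reflects uncoupled respiration.

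You may also be near the measurement ceiling, since 300 pmol/min is high for an XF96 well. Look at the raw oxygen traces from your existing runs. If oxygen plunges and flattens during measurements, or fails to recover between them, shorten measurements to two minutes, mix for longer and aim for a basal rate of 100 to 150. As precursors need confluence to differentiate, it is easiest to differentiate in a dish and replate fewer cells around day 5.

One plate should separate these causes. Compare 0, 1 and 2% BSA at two densities, with FCCP titrated across them. Keep BSA out of the injection ports, where it can foam. If the window stays small, include propranolol in separate wells to test for residual adrenergic drive, and check that cAMP-raising agents such as IBMX are absent after induction. Failing that, permeabilised cells let you measure UCP1 directly as GDP-sensitive respiration.

For the sex comparison, put both sexes on every plate and treat independent isolations as your replicates. Normalise to cell number and check differentiation and UCP1 in each preparation, since a difference in adipogenesis can easily pass for a difference in thermogenesis.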